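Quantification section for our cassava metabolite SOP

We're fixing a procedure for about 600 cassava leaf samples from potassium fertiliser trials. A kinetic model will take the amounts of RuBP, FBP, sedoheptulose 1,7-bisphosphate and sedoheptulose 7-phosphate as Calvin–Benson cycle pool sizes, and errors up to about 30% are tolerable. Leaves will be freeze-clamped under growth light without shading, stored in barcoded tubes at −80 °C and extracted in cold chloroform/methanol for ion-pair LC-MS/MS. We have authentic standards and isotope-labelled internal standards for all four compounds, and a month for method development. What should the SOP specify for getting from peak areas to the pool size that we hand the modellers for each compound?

The analytical chemistry is well provided for. Matched labelled standards added with the extractant correct for recovery and ion suppression, including any that varies with potassium supply. Freeze-clamping in the light deals with turnover on the scale of seconds, and authentic standards allow isomer separation to be established during ordinary method development. I would expect accurate leaf contents.

The weak step is calling those contents Calvin–Benson pools. Extraction merges chloroplasts, cytosol, vacuoles and non-photosynthetic cells, whereas the model treats every molecule as available to stromal enzymes. FBP also serves cytosolic sucrose synthesis, and sedoheptulose 7-phosphate belongs to the pentose phosphate pathway. Even the two apparently cycle-specific compounds could have a sequestered fraction. If half of a compound were inert, its pool would be overstated twofold with every quality check passed. Nothing stated excludes that in cassava, and 600 samples would not average it away.

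This can be measured within your month. Cycle intermediates acquire label from ¹³CO₂ within minutes, so a separate store appears as a persistent, wholly unlabelled fraction. The proportion of molecules carrying any label is the useful quantity, because recycled unlabelled carbon depresses average enrichment even in an active pool. These extracts must omit the labelled standards, which would overlap the signal. Potassium could change the proportion, so it needs measuring by treatment. Cytosolic FBP also labels quickly, so that correction remains incomplete.

Specify pool size as isotope-dilution content per leaf area, calibrated against authentic standards, multiplied by each compound's active fraction. Determine that fraction in replicate leaves from each potassium treatment as the plateau proportion of labelled molecules during an hour's ¹³CO₂ time course under growth conditions, using unspiked extracts and correcting for natural abundance. Flag FBP as an upper estimate. Inactive pools are an unproven risk, but could plausibly exceed your tolerance.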